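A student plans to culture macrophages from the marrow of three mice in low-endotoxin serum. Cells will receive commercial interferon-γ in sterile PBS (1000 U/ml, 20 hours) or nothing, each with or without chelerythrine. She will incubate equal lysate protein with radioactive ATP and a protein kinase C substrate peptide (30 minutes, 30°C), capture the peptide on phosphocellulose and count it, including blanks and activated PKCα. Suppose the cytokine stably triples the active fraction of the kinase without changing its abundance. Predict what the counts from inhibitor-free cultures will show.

The counts will follow the active fraction provided the reaction doesn't exhaust its substrates, so it helps to put rough numbers on it. A typical 50 µl reaction might hold 5 nmol of ATP and 2 to 5 nmol of peptide. Five micrograms of lysate transferring roughly 0.1 to 0.5 nmol per minute per milligram would label 15 to 75 pmol in 30 minutes. Even tripled, that uses about a tenth of the peptide at most. Lysate ATPases may consume considerably more ATP than the kinase does, but they should act similarly in both samples, lowering the counts more than the ratio. She would need several times more kinase activity before peptide depletion seriously flattened the difference.

The assay must also preserve the difference in activation. Saturating phosphatidylserine and diacylglycerol or phorbol ester would switch on the resting enzyme and report total kinase, which is unchanged. Her reaction as described adds no such activators to the lysates, and the activation is stable, so this should not interfere. Any activators for the PKCα control belong in that tube alone.

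I also considered whether something in the interferon preparation, particularly endotoxin, could be the real stimulus. At usual specific activities, 1000 U/ml is roughly 100 ng/ml of protein. A typical specification of under 0.1 to 1 endotoxin unit per microgram gives at most about 1 to 10 pg/ml, which is unlikely to sustain a tripling of bulk PKC activity. The serum is low in endotoxin and common to both arms, and the small volume of PBS is negligible.

I would expect clearly higher counts from the interferon-treated cultures of all three mice, approaching three times the untreated value after blank subtraction. Other kinases acting on the peptide or on retained lysate proteins may trim that ratio. For example, if they supply a quarter of the resting signal, she will see about 2.5-fold.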